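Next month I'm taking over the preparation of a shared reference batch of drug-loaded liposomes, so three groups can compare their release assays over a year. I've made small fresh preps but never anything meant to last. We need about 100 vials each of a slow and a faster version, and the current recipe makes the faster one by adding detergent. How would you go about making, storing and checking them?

I would make one detergent-free batch, keep it at 2 to 8°C and have each group create the faster version on the day. Stored detergent can cause leakage, while freezing can release drug or crystallise some drugs inside the vesicles. This assumes a well-retained drug, so check that first.

1. Pilot it now. Compare refrigerated vials with some at 25°C for a few weeks, and find a detergent dose that gives clearly faster release, say threefold, with little initial burst.

2. Make enough for about 250 vials, allowing for monitoring and losses. If the recipe is flexible, HSPC/cholesterol at about 55:45 molar keeps well. Extrude at 60 to 65°C to about 100 nm, load, remove free drug and finish in an isotonic buffer near pH 6.5 if the drug allows.

3. Filter through 0.22 µm and fill aseptically into single-use glass vials, numbered in fill order. Protect them from light and ship chilled with a logger, away from frozen packs.

4. Supply single-use detergent aliquots from one lot, under nitrogen if it is polysorbate. Specify the detergent-to-lipid ratio, mixing, temperature and waiting time, such as 30 minutes. Give the slow version the same volume of buffer.

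5. Test early, middle and late vials for total and free drug, lipid, size, pH and both release profiles, and check sterility.

6. Have one lab retest three vials at 1, 3, 6, 9 and 12 months, adding lysolipid if possible because hydrolysis speeds release. Agree limits beforehand, such as content within 5%, size within 10% and free drug below 5%.

If both versions must be ready to use, make the faster one with less cholesterol or a lower-melting lipid, and establish its stability separately. If the drug leaks in the fridge, try freezing detergent-free in 9 to 10% sucrose, but compare full release curves before and after, because unchanged size proves little. Don't count on sucrose to protect vials frozen with detergent. With ciprofloxacin liposomes, polysorbate 80 can clump the lipid, while polysorbate 20 avoids clumping but gives a burst followed by slow release as the drug inside crystallises. Other formulations may differ, so test-freeze your exact recipe before committing a batch.

Before distributing everything, run a small three-lab trial with one shared protocol and serum lot, if used, to expose handling differences.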